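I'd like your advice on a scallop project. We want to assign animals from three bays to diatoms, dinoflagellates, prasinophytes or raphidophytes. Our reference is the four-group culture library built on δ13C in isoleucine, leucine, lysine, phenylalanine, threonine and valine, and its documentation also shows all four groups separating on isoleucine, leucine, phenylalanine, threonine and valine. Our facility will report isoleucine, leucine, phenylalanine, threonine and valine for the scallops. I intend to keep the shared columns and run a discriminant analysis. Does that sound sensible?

Go ahead with the five shared amino acids. Trimming a panel causes trouble when the sources you need no longer separate on what remains. In this library that happens when isoleucine is left out, as diatoms and prasinophytes then overlap while the classifier carries on labelling samples. Your scallops will have isoleucine. The one you lack is lysine, and all four groups separate on exactly the panel your facility reports.

Start from the raw culture values and remove lysine. For each culture, average δ13C across isoleucine, leucine, phenylalanine, threonine and valine, and subtract that average from each of the five values. Do the same for each scallop, so that animals and references are centred on the same basis. Train the linear discriminant model on the centred cultures, then apply it to the scallops.

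Quote the cross-validated errors from this five-acid fit in your report, since the separation is somewhat better with lysine included. That improvement doesn't justify commissioning another analysis here. Book the measurements as planned and assign the scallops with the shared five.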